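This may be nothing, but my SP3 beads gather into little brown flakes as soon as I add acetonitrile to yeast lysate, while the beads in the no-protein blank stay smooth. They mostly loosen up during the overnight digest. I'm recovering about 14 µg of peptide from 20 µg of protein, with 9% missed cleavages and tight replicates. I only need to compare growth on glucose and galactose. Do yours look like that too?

Those flakes are normal for SP3. Acetonitrile makes protein aggregate onto the beads, which sticks them together. The blank stays smooth because it has no protein, and the flakes loosen overnight because trypsin cuts up what was holding them.

Your numbers agree. A recovery of 70% with 9% missed cleavages and tight replicates is a good preparation, and easily good enough to compare glucose with galactose. I would keep the protocol as it is, with a few routine habits:

1. Mix gently once the flakes form and avoid pipetting them, because they stick inside tips and take your protein with them.
2. Make sure the digestion buffer covers them, as any stranded on the tube wall will digest poorly.
3. After digestion, spin the tubes and clear the peptides on the magnet twice to keep beads out of your column.
4. Prepare both conditions together, with at least three independent cultures each, and randomise the injection order.

Clumping would only deserve attention if it came with falling recovery or rising missed cleavages. When the data arrive, look at Gal1, Gal7 and Gal10 first, as they should be strongly induced on galactose. They may be undetectable on glucose, so make sure your missing-value filter keeps proteins found in only one condition.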